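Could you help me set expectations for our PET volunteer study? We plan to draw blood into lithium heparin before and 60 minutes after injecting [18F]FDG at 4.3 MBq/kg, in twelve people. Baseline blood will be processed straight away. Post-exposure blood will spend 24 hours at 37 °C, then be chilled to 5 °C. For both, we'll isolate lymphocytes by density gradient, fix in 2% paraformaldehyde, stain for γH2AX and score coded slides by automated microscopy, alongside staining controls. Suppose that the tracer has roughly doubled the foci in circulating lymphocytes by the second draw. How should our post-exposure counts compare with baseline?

Imagine that the staining controls work and the slides score cleanly, yet you find no tracer effect. The step those checks cannot see is the 24 hours at 37 °C, which only the post-exposure blood receives. Lymphocytes remain alive and keep repairing breaks. γH2AX foci peak within roughly half an hour, then decline over a few hours. An hour's warm hold would leave much of the signal, but a day should remove most of it, and chilling afterwards cannot restore it.

Tracer in the tube will keep irradiating the cells, but fluorine-18 has a half-life of 110 minutes. About 90% of that extra dose arrives within six hours, leaving eighteen for repair. Some foci may persist after very low doses, but preserving a doubling would require much more persistence than I would expect.

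A day in ageing whole blood can also cause stress and early apoptosis, adding γH2AX unrelated to the tracer. Because your baseline is processed fresh, even a small increase would be uninterpretable.

I would expect your post-exposure counts to be near baseline, perhaps slightly above, and well short of double, despite the real effect at the draw. Chill both samples immediately, then isolate and fix them promptly on the same schedule. If you want to allow recent foci to develop, give both the same short incubation of about 30 minutes. Keep 24 hours only as an additional repair time point, with baseline blood held identically.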